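When does encouragement become counterproductive? Pharmacists can draw the drug doxorubicin into surfactant vesicles using an ammonium sulfate gradient. Warming ought to speed entry, but hot loading captures less, probably because the gradient escapes as well. A condition that promotes one process may promote its rival even more.

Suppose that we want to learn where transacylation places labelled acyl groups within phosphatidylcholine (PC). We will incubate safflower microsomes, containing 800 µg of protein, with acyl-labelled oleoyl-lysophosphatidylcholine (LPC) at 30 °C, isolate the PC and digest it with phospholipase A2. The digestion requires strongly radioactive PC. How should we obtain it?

A demand for signal tempts us to force the reaction, at the risk of helping a competitor. Here extra LPC stands in for heat, and hydrolysis for leakage. On the modest evidence available, a large excess can give mainly free fatty acid, wasting label meant for digestion. The mechanism is unknown, and the setting to moderate is dose rather than temperature.

Measure the membranes' LPC and add no more than that. At about 14 nmol/mg, the tube contains 11 nmol, so add roughly 9 nmol of high specific activity and incubate for up to 15 minutes. Digest the PC, but count diacylglycerol too when assessing yield, because it is probably a downstream product. Total PC formed is approximately their combined counts divided by 2S, where S, the specific activity after dilution by native LPC, is here 9/20 of the stock value.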